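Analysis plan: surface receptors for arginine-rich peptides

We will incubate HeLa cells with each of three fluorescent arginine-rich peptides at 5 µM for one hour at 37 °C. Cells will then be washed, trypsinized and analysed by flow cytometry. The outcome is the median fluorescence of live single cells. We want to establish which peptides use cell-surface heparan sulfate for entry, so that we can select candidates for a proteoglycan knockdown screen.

The customary test adds one dose of heparin and treats a failure to block as independence from heparan sulfate, but this can miss a real dependence. In CHO cells at 37 °C, at least one cationic protein that needs heparan sulfate gives up to five times its normal uptake signal with low doses of long-chain heparin, although high doses block it. Another cationic peptide is strongly inhibited even at low doses. We will therefore allow for either direction in HeLa cells, whatever the mixing ratio.

1. Each peptide will be tested in our assay medium at 37 °C with no heparin and at about 25, 8, 3 and 1 peptides per chain. Heparin in µg/mL equals peptide in µM multiplied by heparin mass in kDa, divided by peptides per chain. For 12 kDa heparin, this gives 2.4, 7.5, 20 and 60 µg/mL.

2. We will subtract the fluorescence of peptide-free cells, divide by the corrected no-heparin value, and plot every dose separately. If none inhibits, we will extend the series upward.

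3. Where the signal only falls, an inhibiting dose will become the competition control. Where it rises anywhere, the control will be a higher dose that brings it clearly below baseline.

4. A rise will count as entry only after confocal imaging, with surface fluorescence quenched, places the extra peptide inside. Ordinary cytometry cannot distinguish internal peptide from any surface material that might survive trypsin.

5. Dependence will be tested without added heparin. We will compare untreated cells with cells given mixed heparinases I–III at 0.1 U/mL for 1 h at 37 °C, confirming digestion by heparan sulfate staining.

Step 5 is the primary comparison. Peptides whose uptake falls reproducibly after digestion will enter the knockdown screen, whichever way soluble heparin moves their signal.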